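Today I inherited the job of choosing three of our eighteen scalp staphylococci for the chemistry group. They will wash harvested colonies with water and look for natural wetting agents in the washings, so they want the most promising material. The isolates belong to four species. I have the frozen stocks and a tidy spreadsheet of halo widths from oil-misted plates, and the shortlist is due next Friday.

The chemists need activity recoverable from colonies, but my spreadsheet shows reach across agar. I could discard their best isolate because its peptides barely travel, perhaps through poor solubility. I don't know how likely that is, so I'll test all eighteen in triplicate. I'll vortex each unsprayed colony for 10 seconds in 500 µL of sterile water, put 20 µL on Parafilm, and measure the drop after one minute against water and 1% SDS. The widest drops will decide my shortlist, with halo widths reported alongside.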